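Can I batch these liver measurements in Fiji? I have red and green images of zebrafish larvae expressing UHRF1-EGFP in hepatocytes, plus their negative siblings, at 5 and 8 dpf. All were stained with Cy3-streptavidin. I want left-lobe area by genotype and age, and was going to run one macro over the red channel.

Trace your transgenics by EGFP and siblings by Cy3, after confirming that the labels agree. UHRF1 livers lose streptavidin staining by 7 dpf while siblings retain it, so your macro would score existing livers as tiny or absent.

Outline 5 dpf transgenic lobes independently in both channels and calculate exp(mean ln(EGFP area / Cy3 area)). You need a confidence interval near one relative to your effect, and no trend with size. Failing that, use histology. Agreement at 8 dpf is only assumed, so inspect a few of those livers anatomically.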